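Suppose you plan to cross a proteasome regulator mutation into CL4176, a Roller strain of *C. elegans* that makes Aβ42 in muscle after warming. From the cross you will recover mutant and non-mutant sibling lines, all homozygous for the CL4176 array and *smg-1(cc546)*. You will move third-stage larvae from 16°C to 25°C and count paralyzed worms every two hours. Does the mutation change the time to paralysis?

Each line's paralysis time reflects its Aβ array, its genotype and the assay conditions. With conditions shared, subtraction gives:

Observed gap = mutation effect + difference due to array and marker + noise.

The middle term matters when *rol-6* Rollers are scored against intestinal GFP strains, because Rollers, anecdotally, paralyze later and can seem protected. Here, every sibling inherits the same integrated array, with the same marker and insertion site, so that term is zero. Compare the siblings' curves directly, and read a gap that repeats across assays as the mutation's effect.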